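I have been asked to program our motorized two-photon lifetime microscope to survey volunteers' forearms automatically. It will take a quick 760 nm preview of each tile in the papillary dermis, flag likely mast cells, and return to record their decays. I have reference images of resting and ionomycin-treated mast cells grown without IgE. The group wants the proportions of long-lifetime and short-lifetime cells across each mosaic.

The natural first move is to set the preview trigger just below the ionomycin-treated cells, since they are the dimmer ones in the dish. But the order reverses in living dermis, where short-lifetime cells are about 2.5 to 2.7 times brighter than long-lifetime cells. A trigger tuned to short-lifetime cells would skip many long-lifetime ones, and the second pass would never visit them.

I will therefore calibrate in skin. In slow pilot scans, I will find both groups at matched depths, including faint, granular cells about 10 µm across in collagen gaps. At fixed, safe power, the exposure for each pass will be pilot time × required photons / pilot photons, using the long-lifetime group's binned counts. I expect nearly triple the time that bright cells need. The trigger goes below the dim group's signal, but above background.

The ratio comes from one instrument, so ours needs checking. I will repeat some tiles with longer previews and a lower trigger. If the long-lifetime share rises, the program is still skipping cells.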